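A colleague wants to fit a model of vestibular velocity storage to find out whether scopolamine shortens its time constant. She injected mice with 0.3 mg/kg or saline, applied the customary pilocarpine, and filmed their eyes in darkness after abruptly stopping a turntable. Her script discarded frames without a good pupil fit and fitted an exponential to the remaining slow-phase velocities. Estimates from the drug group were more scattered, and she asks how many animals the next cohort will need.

Fix the recordings before using that scatter to choose a sample size. Scopolamine blocks the receptors pilocarpine acts on, so inspect the videos for oversized pupils and lost frames. For the next cohort, also suppress adrenergic dilation by giving brimonidine 0.2%/timolol 0.5% with the pilocarpine, in every group and session, so that drops cannot explain a difference. This remedy rests on reported experience, so pilot it under scopolamine in darkness, and check saline mice for sedation. Then estimate the variability of the time constant from cleanly tracked eyes.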